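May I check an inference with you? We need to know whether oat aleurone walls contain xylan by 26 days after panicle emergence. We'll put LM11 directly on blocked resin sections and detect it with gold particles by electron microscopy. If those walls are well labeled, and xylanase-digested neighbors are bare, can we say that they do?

People usually worry about aleurone autofluorescence, but that cannot affect gold particles seen with electrons.

You are relying on one binding site in an intact structure, where covered sites go uncounted. An antibody to the protein METTL3, for instance, misses most of its cytoplasmic pool, possibly because the site is concealed there. Oat has such a blind spot beneath the aleurone, where xylan-containing walls need alkali to label well, probably owing to acetylation.

To mislead you, though, concealment needs a claim about amounts or blank regions. Yours concerns presence in the aleurone, which labels without pretreatment at this age, and hidden sites cannot create a signal that xylanase abolishes.

So yes. Label the sections as planned and, given that result, report that the aleurone walls contain xylan by day 26.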